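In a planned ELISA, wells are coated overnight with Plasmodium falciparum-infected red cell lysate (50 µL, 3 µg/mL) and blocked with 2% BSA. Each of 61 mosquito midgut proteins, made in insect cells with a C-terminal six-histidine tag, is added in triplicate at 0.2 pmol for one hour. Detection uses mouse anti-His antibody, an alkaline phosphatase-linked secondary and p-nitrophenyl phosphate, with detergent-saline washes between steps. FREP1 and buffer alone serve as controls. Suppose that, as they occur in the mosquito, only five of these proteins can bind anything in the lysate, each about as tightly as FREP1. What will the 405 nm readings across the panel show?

About five proteins should give readings clearly above background, broadly in the range of FREP1, while the other 56 or so stay near the buffer-only value.

Each well receives the same molar amount of protein, and detection uses the same tag, so colour mainly reflects how much protein survives washing. The five binders need not read identically, since their targets may differ in abundance and their tags in accessibility.

Could the histidine tag itself stick to the lysate and make everything positive? It would need to bind tightly at a very low concentration, since 0.2 pmol in roughly 50 µL is only about 4 nM. Six histidines carry little charge near neutral pH, and the wells offer nothing like the dense array of chelated metal on a purification resin. Weak contacts should be removed by the detergent-saline washes on a BSA-blocked surface. All 61 proteins also share the tag, so any slight contribution would lift the baseline fairly evenly without creating selective hits.

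The plate should show five distinct positives, plus FREP1, against a low background.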